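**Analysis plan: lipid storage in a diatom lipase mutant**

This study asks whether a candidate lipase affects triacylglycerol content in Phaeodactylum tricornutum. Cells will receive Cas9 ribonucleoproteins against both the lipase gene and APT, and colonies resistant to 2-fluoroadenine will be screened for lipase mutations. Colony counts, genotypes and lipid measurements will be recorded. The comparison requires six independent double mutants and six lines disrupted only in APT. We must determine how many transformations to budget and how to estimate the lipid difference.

**Obtaining lines.** Replication depends on knockout recovery, so selection agar will contain 5 µg/ml adenine in addition to 10 µM 2-fluoroadenine. Omitting adenine because it injures wild type, or because the mutants lack its salvage enzyme, would forfeit a substantial share of usable lines. Selection remains effective in its presence. Cells will be plated after two unselected days, and colonies will be counted no earlier than day 14, restreaked and genotyped at both alleles of each gene.

**Budget.** Because the magnitude of the benefit is uncertain, a pilot will be apportioned equally to selective agar with and without adenine. Controls lacking guides must show no growth on either. Yield will equal colony number times the confirmed double-mutant fraction, divided by cells plated. The number of transformations will be at least six divided by the product of supplemented yield and cells per transformation, rounded up.

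**Lipid comparison.** All lines will be assayed in the same ordinary medium. We will report the difference in mean triacylglycerol per cell with a 95% confidence interval, treating each independent line as one replicate.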